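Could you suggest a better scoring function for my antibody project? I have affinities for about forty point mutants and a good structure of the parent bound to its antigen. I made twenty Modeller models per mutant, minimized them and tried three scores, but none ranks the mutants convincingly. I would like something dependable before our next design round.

Keep your three scores for now and change the program that builds the models. Your benchmark judges both at once, and errors shared by a builder's models can survive minimization and averaging.

Make twenty Rosetta models of every mutant and the parent, using your existing template and minimization. Rescore with each function's usual preparation, average per mutant, and correlate with RT ln Kd. Take the best combination of builder and score, and verify it on mutants you set aside. Correlation could double, although support for that comes from just one system.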